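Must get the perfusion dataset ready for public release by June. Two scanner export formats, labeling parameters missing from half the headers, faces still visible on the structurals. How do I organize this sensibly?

I'll organize it as ASL-BIDS, built by one script from untouched originals. First I should confirm that consent covers public sharing and chase the missing parameters, since both depend on other people.

I'll inventory scans by scanner, software version and protocol, then get one subject per group working. For DICOM I can use dcm2bids, with dcm2niix directly for PAR/REC, checking intensity scaling and label/control order in both formats. Each run needs its JSON sidecar, an aslcontext.tsv and its M0 identified.

Labeling type, duration, delay and background suppression should come from protocol printouts or the site physicist, and go into one table that records each source and fills the sidecars. I'll borrow values from complete headers only where the protocol was demonstrably identical. Runs with unrecoverable timings get held back or released separately with a warning.

For faces, I'll run PyDeface and inspect every rendering for leftover features or clipped brain, using mri_reface if downstream tools struggle. Names, dates and original IDs also need stripping from headers, sidecars and filenames.

By April I want the BIDS validator passing and a few subjects per scanner run through ASLPrep, because valid files can still hold wrong timings. That leaves May for the README and a private upload to OpenNeuro, or a controlled-access repository if consent doesn't allow CC0.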